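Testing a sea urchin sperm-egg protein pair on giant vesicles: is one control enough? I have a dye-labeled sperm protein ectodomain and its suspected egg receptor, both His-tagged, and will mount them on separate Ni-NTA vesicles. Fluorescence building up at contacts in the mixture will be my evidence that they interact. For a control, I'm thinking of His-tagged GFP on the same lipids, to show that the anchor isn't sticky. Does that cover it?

Best answer: You also need the sperm protein by itself. GFP can look perfectly clean and still tell you nothing about it. With this very anchor, class I peptide-MHC and PD-L1 pull vesicles together and build up at the contacts without a partner, whereas CD58 and PD-1 show no clear effect. Yours could fall into either group, and your mixture lets two sperm-protein vesicles meet.

Make those vesicles at your real loading, add a lipid dye, and image them with no receptor. Use CD58 alone for a negative and CD2 vesicles plus CD58 vesicles for a positive. Take the intensity at each contact and divide by the two vesicles' free-membrane intensities combined. Mere overlap comes out at 1. Your protein self-binds if it tops both the lipid dye and CD58 alone.

Color the receptor vesicles differently so that you can recognize each pairing. If the solo sample is clean, run your experiment. If it isn't, count only sperm-egg pairings, and use the preparation if they show clearly more enrichment than pairings with receptor-free vesicles.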